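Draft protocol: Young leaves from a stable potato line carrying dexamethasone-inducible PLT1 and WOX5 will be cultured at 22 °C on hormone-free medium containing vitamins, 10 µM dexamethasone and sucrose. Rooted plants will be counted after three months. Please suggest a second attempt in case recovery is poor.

Comments: Exposure is continuous and covers the whole explant. Beyond some level, more input can yield less of the desired product. Oilseed membranes given a large excess of a lipid precursor reportedly degrade more of it than they build into membrane lipid, though nobody knows why.

Poor recovery could likewise mean too much induction and be misread as too little. Tomato on such medium makes crowded globular embryos that arrest, while bead delivery gives fewer that can become plants. Potato may differ, so test it:

1. Drop 10 µl portions of sterile 1.6% alginate into 1% calcium chloride.
2. Equilibrate the beads in medium for over an hour, then in medium with 10 µM dexamethasone.
3. Place one on each upper leaf surface, on inducer-free plates.
4. Compare rooted plants per explant against solvent-only beads and the original treatment.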